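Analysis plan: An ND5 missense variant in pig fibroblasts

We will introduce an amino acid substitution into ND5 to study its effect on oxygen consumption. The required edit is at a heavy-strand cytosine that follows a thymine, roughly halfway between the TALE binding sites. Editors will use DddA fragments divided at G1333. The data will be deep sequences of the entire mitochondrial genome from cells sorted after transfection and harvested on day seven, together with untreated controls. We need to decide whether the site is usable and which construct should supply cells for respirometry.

The fraction of edited reads reflects the orientation of the deaminase fragments as well as the quality of the site. A low value from one arbitrary arrangement will therefore not count as grounds for rejecting the target.

Our primary design will place G1333-C on the TALE recognizing the light strand, opposite the cytosine, and G1333-N on the TALE recognizing the heavy strand. Because this preference is drawn from mouse cells, we will measure it against the reciprocal design using identical TALEs. Orientations will be reported separately, as averaging could conceal an effective editor.

Within the better orientation, we will rank four TALE pairings by target conversion, penalizing any off-target site above 5% heteroplasmy. Precision will be expressed as mean C-to-T frequency at non-target positions in edited cells divided by that in untreated cells.

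If the leading pair's ratio is well above one, we will lower its expression with a 3′ hammerhead ribozyme, T2A linkage and the two combined. These changes can bring off-target editing near background but may reduce the intended edit. We will select the version closest to background that retains useful ND5 editing.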